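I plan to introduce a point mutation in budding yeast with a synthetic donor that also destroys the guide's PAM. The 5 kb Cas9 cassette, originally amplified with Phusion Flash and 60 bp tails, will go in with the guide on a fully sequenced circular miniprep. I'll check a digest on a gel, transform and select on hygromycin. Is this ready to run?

Recutting after repair is the common concern, but your donor removes the PAM. The gel check might also give pause, since different forms can share one reading, much as crystalline and amorphous drug can share a Raman band.

When yeast must assemble long PCR products, molecules probably lacking terminal overlaps can pass as full length, leaving colonies without Cas9. That requires loose ends still waiting to be joined, however. Your cassette already sits in a circle, and sequencing has read through both junctions.

There is therefore no reason to test fragment ends or change polymerase. Transform the plasmid with your donor as planned, and sequence the target in several colonies as usual.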